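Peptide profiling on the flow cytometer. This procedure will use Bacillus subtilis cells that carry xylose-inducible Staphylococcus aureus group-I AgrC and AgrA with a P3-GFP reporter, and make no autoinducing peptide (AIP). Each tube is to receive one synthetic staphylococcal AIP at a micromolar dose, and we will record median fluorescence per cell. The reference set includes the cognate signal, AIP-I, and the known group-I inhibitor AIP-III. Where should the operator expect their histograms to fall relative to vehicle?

Expect AIP-I to shift the cells upward, possibly by only about twofold. At 10 µM, expect AIP-III to shift them upward too, though less far. Most native inhibitors do not activate these receivers, but some do, so one tube per peptide cannot classify the set.

1. Run uninduced cells, induced cells, and induced cells with AIP-I at the same detector settings. The first pair shows the background that induction adds. The third median divided by the second is your activation window. At 1% xylose, background is high, mainly because of basal AgrA activity, and AIP-I only about doubles the signal.

2. If the window is narrow, try less xylose first and measure it again. Recheck known inhibitors before adopting the new level, because dropping to 0.1% weakens most of them in B. subtilis carrying the whole S. aureus agr operon.

3. Compare AIP-I alone with AIP-I plus known inhibitors, including AIP-III. You need to see competition working in this receiver before relying on it, since AIP-III fails to inhibit the whole-operon strain, which makes its own AIP. If the controls fail, assess inhibition in an S. aureus reporter.

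4. Give every candidate two tubes, one alone and one with AIP-I. Include peptides that already look like activators, as these are the ones that could be mislabeled as agonists.

5. Compare the first tube with induced cells given vehicle, and the second with AIP-I alone. A peptide that lowers the AIP-I response is an inhibitor in this reporter. If it also raises fluorescence by itself, it may be a partial agonist here.

6. Record both results as receiver results, because they need not match the native response. Enter a peptide as an S. aureus activator only after the competition test and confirmation in an S. aureus reporter.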